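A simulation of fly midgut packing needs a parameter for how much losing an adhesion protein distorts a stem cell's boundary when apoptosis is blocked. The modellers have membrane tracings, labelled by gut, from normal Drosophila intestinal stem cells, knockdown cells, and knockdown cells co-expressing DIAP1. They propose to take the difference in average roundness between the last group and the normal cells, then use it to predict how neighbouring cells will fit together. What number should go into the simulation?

Start with how an average arises. A cell of area A and perimeter P has form factor F = 4πA/P². Larger stem cells tend to be more convoluted, so approximate genotype g by

F = a(g) − b(g) log A.

Averaging over cells gives

mean F = a(g) − b(g) × mean(log A).

A group's mean therefore falls when its cells grow, even if shape at any given area is unchanged. Since DIAP1 alone can enlarge these cells, the proposed difference mixes the knockdown's effect with the inhibitor's. The reference must also express DIAP1.

Call that reference D and the combined genotype C. Subtracting their means still compares different areas, possibly along different slopes. Holding area fixed gives the required parameter:

Δ(A) = [a(C) − a(D)] − [b(C) − b(D)] log A.

The procedure follows from this expression.

1. Collect normal, DIAP1-only, knockdown and combined guts at one age, and establish that DIAP1 curbs stem cell loss.
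2. Obtain A, F and the major/minor axis ratio, which helps separate elongation from convolution.
3. Examine areas first. Only an excess of C over D supports enlargement independent of apoptosis. Equality settles nothing.
4. Inspect F against A, with Spearman correlations for each genotype. Evidence for both size effects is narrow, so these checks test the premises. Matching is needless if areas agree or F is unrelated to A.
5. Otherwise, select a common interval, verify similar areas within it, and state the cell counts.
6. Compare gut medians there by Mann–Whitney tests, using C against D for persistence and C against knockdown for rescue. To estimate Δ(A), one reasonable extension is `form_factor ~ knockdown * DIAP1 * log(area) + (1|gut)`, evaluated at shared areas.
7. Vary the interval, and also report raw differences, because growth may be a real consequence of knockdown.

Give the simulation Δ(A) with its uncertainty, and enter any supported size effect separately. Neither quantity excludes non-apoptotic death.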